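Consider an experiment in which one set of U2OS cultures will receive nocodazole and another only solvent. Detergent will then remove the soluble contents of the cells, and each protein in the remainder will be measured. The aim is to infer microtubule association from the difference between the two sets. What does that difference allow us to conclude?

Detergent spares several structures, so the net change equals the gain on other structures minus the loss from microtubules. A binder can therefore fall, stay level or rise. Dynein, dynactin, BICD2 and LIS1 do rise here while tubulin falls, with the nuclear envelope their likely, though perhaps not sole, destination.

It follows that selecting only losses misses them, and that dynein cannot be a loading or positive control. Since a total conceals location, image candidates under each treatment, both unextracted and extracted. Accept those that fall and trace microtubules, and inspect the other suspects before discarding any.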